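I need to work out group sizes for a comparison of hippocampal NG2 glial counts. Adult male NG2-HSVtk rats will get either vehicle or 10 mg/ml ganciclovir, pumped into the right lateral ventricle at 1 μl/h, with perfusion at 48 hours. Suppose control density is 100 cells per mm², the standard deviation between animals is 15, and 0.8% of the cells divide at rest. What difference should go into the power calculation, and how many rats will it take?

The expected difference matters most, so I'll settle that first. Working from 0.8%, I'd guess a loss of a few percent and end up requesting hundreds of rats. But in these animals this infusion removes over 99% of hippocampal NG2 glia in two days. I should expect a treated density below 1 cell per mm², a difference of about 100. Hedging at 50 would still predict far too many survivors.

Why is the loss so large? DNA synthesis rises during infusion, mostly in NG2-positive cells, so it's likely that deaths drive the remaining glia to divide and become susceptible. It's also possible that high local drug levels kill without division. I don't need to resolve that, since the effect size I enter is the same.

Next comes the arithmetic. For 80% power at a two-sided 5% level, the number per group is roughly 16 × (SD ÷ difference)². A difference of 3 would give 400 per group. A difference of 100 gives less than one, which means the approximation has run out and the need for independent replication will set the number. I'll use an exact small-sample calculation and allow for failed cannulas.

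Then I have to keep the sampling consistent with that estimate. I'll hold to 48 hours, since loss at one day is around 85% and much more variable. I'll count the right hippocampus, because depletion is stronger on the infused side, and require both NG2 and Olig2 to leave out pericytes. I should also expect substantial neuronal damage in the treated sections.

Finally, results aren't the same across labs, so our first transgenic littermates will serve as a check. They'll get two days of drug or vehicle, and I'll calculate depletion as 1 − treated density ÷ vehicle density.

I'll budget for small groups and fix the final number from that first comparison.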